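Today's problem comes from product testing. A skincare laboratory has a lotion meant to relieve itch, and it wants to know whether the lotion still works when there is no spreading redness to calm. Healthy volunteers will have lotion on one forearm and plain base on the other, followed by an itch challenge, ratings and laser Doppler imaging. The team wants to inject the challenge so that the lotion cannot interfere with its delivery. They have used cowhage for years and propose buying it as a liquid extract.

If you remember one thing this morning, make it this: flare depends on the route as well as the substance. On spicules, cowhage dilates around a square centimetre of skin. Through a needle, you should expect roughly ten times that, and more pain. Widespread flare comes from mechano-insensitive C-fibres, and recruiting just a minority seems enough. We think injection reaches deep endings that spicules miss, although that is an inference. This team would be creating the very redness it meant to exclude.

So what do you inject? Make up β-alanine at 8.9 mg/mL, which is 100 millimolar, and BAM8-22 at 0.04 mg/mL, about 20 micromolar. Use synthetic interstitial fluid at pH 7.4. Both largely spare those fibres. You may object that BAM8-22 can release histamine from mast cells. It can, but at this dose you should see a small local patch at most. Don't copy spicule-loading recipes, which are ten and a hundred times stronger, respectively. And don't reach for chloroquine, which brings flare, pain and little itch when injected.

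Next, put 50 microlitres intracutaneously into separate volar forearm sites, leaving at least ten minutes between them. Include vehicle and a histamine control. Scan a field of about 4.5 by 4.8 centimetres from 30 centimetres away, at baseline and then at one and a half and three and a half minutes. Ask for itch and pain separately, from zero to ten, every ten seconds for six minutes.

Now count the pixels above baseline noise, multiply by the area of one pixel, and keep the larger of your two results. Start by calling anything beyond about one square centimetre widespread, but let your controls adjust that, since local reactions can creep over it.

Finally, the evidence is thin and comes from healthy skin. Pilot every agent, dose and route, including on base-treated arms, and review trials that spread or whose itch peaks below one. If the company moves on to eczema, other body sites or higher doses, it must validate again.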